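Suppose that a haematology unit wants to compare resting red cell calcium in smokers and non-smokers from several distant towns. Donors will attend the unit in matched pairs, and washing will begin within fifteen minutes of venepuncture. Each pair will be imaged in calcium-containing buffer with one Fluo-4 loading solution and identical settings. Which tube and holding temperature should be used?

The familiar objection that Fluo-4 gives only relative values is met by comparing each pair under the same loading and imaging conditions.

Distant donors also suggest a delay, during which cells could consume their reserves and drift from their original state. After a day or more in room-temperature heparin or EDTA, red cells can read high for calcium, probably because fuel and membrane integrity are lost. Shipped blood is therefore better placed in citrate-phosphate-dextrose-adenine at 4°C, despite the chelation and slowed pumps, with a check against fresh blood because findings vary between laboratories.

That deterioration needs time, however, and here the donors do the travelling. Fifteen minutes is far too short to exhaust the glucose, and fresh cells give similar resting signals from all three anticoagulants. Draw into ordinary heparin tubes, carry them to the bench at room temperature, and wash and load as usual in buffer containing glucose and calcium.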